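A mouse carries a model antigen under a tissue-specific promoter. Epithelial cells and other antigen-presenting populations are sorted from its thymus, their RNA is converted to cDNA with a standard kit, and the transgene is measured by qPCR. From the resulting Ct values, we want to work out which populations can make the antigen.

Calling every positive population a producer may count cells with no message. Suppose cells contain S sense and A antisense copies. Random priming copies both, and both give one amplicon, so signal follows S + A even when S = 0. This may explain why RIP-mOVA thymus is broadly positive, dendritic cells included, while RIP-OVAhi, with the same promoter, is positive only in mature medullary epithelium.

Separating two unknowns takes two measurements. For each line, reverse transcribe separately with the reverse primer (S) and forward primer (A). Quantify against standards, subtract no-primer background, and report S and S/(S+A).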